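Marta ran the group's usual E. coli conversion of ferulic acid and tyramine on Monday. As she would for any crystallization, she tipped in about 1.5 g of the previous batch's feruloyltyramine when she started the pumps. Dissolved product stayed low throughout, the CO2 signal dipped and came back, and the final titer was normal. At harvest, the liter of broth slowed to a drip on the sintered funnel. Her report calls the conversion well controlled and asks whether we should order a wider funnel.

Dissolved product stays low when added solid provides a surface to grow on from the outset. That looks like good control, but says little about how the cake will drain. The seed is the first suspect here, possibly because it spreads growth across many fine particles. Seeding can help respiration recover, yet it neither averts the dip nor adds titer.

Before buying anything, Marta should repeat the run with no added solid. She should keep pH 7 and 22–28 °C, feeding about 5 mM/h ferulic acid with 10% excess tyramine at OD600 50–75. Dissolved product should be allowed to reach 1.4–2 mM and fall by itself. Respiration will roughly halve for up to five hours. Only a sustained decline with accumulating substrate warrants a slower feed or, late on, harvesting.

She should then vacuum-filter immediately through 16–40 µm glass, wash once or twice with 30–50 mL of 2% HCl, and dry the cake. Support for this advice is limited and qualitative, so she should record filtration time and recovery to check it.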